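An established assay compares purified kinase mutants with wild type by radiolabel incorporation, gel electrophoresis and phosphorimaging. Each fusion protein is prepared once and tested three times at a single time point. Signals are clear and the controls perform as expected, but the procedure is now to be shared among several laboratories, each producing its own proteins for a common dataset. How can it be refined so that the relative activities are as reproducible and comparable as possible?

The biggest gain will come from replicating preparations, because three assays of one preparation measure only assay precision.

1. Make three independent preparations of each mutant, each alongside wild type, using the same plasmids, host and purification protocol. Assay each in duplicate.

2. Replace the single time point with four or five, keeping substrate and ATP consumption below 10%. Confirm that rate scales with enzyme concentration.

3. Quantify the full-length fusion on a stained gel against BSA standards, since total protein includes fragments and contaminants.

4. Fix the substrate lot, buffer and conditions, for example 100 µM ATP and 10 mM magnesium at 30 °C. Standardise any activation step and use single-use aliquots.

5. Include local wild type, a kinase-dead control and a centrally distributed reference enzyme on every gel. The reference separates assay differences from preparation differences.

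6. Expose spotted dilutions of the ATP mix with each gel to convert signal to picomoles, avoiding saturation and using one background subtraction rule.

7. Normalise to the matched wild type and analyse log ratios, with preparation as the replicate and laboratory as a factor. Report confidence intervals and retain absolute rates.

8. Record the tag and pool only matching constructs, since a tag can sometimes affect a mutant differently from wild type, which normalising cannot correct. Before calling a residue required or dispensable, retest both proteins with a second tag (MBP versus GST, for example) and ideally untagged. Report any disagreement as construct-dependent.

Before collecting data, have every laboratory test the same wild type, intermediate mutant and weak mutant, first as shared protein and then as local preparations. Agree on acceptance limits beforehand, such as ratios within 20%.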